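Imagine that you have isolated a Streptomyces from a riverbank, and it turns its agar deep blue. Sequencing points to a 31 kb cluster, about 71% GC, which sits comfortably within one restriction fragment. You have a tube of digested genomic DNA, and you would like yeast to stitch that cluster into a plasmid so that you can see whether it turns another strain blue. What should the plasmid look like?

Draw this with me: left arm, ADH1 promoter, unique cut site, URA3, right arm. Each arm copies about a kilobase from one cluster boundary, inside your restriction fragment, in genomic order and orientation. Leave the outer genes their full promoters.

Now cut, and follow the two fates. If the ends rejoin, URA3 is expressed, and 5-fluoroorotic acid kills the cell. If both arms recombine, your cluster replaces the cassette, and the cell lives. Yes, arms work even when recessed from the tips.

Why not put the homology between promoter and gene, as people commonly do? You have only about 130 bases there, and 50-base hooks sometimes catch nothing. Why not use long arms alone? You would mostly collect empty circles. Putting the arms outside buys you both advantages for a few PCRs.

So transform spheroplasts with 0.1–0.2 micrograms of linear vector and 2–4 micrograms of digest, and select the backbone marker with the drug at one milligram per millilitre. The track record is short, so check both ends and the middle by PCR, then confirm by digestion.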